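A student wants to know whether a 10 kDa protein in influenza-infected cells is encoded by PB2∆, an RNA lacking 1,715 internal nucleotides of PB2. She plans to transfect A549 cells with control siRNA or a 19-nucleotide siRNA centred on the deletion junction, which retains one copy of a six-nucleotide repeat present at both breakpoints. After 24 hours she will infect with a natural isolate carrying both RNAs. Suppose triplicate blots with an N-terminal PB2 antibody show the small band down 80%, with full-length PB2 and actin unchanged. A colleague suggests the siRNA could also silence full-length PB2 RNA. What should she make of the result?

She should take the result as strong evidence that PB2∆ encodes the 10 kDa protein. Silencing of full-length PB2 does not explain it.

The colleague's suggestion is reasonable on sequence alone, because each side of the junction comes from PB2. With the six-nucleotide repeat in the middle of a 19-nucleotide target, the siRNA can pair with roughly 12 or 13 consecutive nucleotides at either breakpoint of the full-length transcript. Those two sites lie about 1,700 nucleotides apart, however, and efficient cleavage generally needs more extensive pairing at a single site. Only PB2∆ offers the complete match. A partial match might cause some weaker, microRNA-like repression, so the question is whether any occurred on a scale that matters.

Her blots answer that. If the small protein were made from full-length PB2 mRNA, or were a breakdown product of PB2, silencing that message enough to remove 80% of the small band should also have clearly lowered full-length PB2. Yet PB2 is unchanged in the same lanes, detected with the same antibody, across three replicates. Its steady level also argues against a general reduction in infection, and unchanged actin argues against unequal loading.

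The selective loss is what she would expect if the junction-containing mRNA is translated into a short protein that retains the PB2 N-terminus. She can report that the siRNA specifically depletes this protein, supporting its assignment as a product of PB2∆.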